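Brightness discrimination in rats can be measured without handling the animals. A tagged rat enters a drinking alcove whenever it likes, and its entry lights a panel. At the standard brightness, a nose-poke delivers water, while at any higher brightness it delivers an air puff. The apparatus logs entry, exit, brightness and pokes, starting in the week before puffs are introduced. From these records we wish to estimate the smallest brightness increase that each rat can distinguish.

First decide which visits count as trials. A rat that darts through without wanting water appears to withhold its poke, earning a hit under a punished light and a false alarm under the safe one. Counting such visits pushes both rates toward one, compresses sensitivity and overestimates the threshold.

Plot the durations of visits from before conditioning, with and without pokes. Look for a sharp peak of brief, pokeless visits, and choose a cutoff covering it, below which almost no visits contain pokes. Fix this value before calculating sensitivity. If there is no distinct peak, keep every visit.

Exclude all visits below the cutoff, whatever the light or response, and retain longer pokeless ones. For each rat and brightness, calculate hit and false-alarm rates, H and F, from the same days as (pokeless visits + 0.5)/(visits + 1). The threshold lies where d′ = z(H) − z(F) crosses 1, with z the inverse normal cumulative distribution.

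Some quick exits are real avoidance, so report filtered and unfiltered thresholds and try neighbouring cutoffs. Exclusion should mainly lower false alarms. Distrust it if hits collapse.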